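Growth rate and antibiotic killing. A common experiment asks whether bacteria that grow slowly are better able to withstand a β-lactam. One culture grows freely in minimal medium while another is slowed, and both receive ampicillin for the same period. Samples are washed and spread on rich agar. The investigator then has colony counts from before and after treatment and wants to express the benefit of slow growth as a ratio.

A ratio taken straight from these colonies may greatly exaggerate the benefit. Rich agar can recover as few as one in fifty survivors from a fast culture while recovering nearly all from a slow one, so the error does not cancel. Count in liquid instead. Dilute washed cells tenfold, in at least three series, in their own treatment medium without drug, until the last wells receive no cells. When no more wells become cloudy, read a most probable number table and divide by the corresponding pretreatment estimate. Evidence covers few strains, so check plates against liquid separately for every condition.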